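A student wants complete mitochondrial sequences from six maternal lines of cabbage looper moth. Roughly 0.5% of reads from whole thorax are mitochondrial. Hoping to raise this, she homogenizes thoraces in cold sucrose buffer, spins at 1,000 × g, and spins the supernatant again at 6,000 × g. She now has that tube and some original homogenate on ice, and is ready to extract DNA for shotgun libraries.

**1. Which part of the tube should she use, and why?**

She should take the supernatant, centrifuge it at 13,000 × g for 10 minutes at 4 °C, and extract the new pellet. Her current pellet contains nuclear DNA that failed to settle at 1,000 × g. Its mitochondrial share is likely to be no higher than the homogenate's. It may even be lower, though evidence for that is thin.

**2. How can she tell whether 6,000 × g suits her species?**

She should give portions of cleared homogenate 2,000, 4,000, 6,000 or 8,000 × g before the final spin, then assay both pellets by qPCR with mitochondrial and single-copy nuclear primers. The best force maximizes ΔCt = Ct(nuclear) − Ct(mitochondrial) in the final pellet while leaving enough DNA to sequence.

**3. If ΔCt were six cycles above the homogenate's, what should she expect?**

Enrichment would be E = 2^6 = 64. With p = 0.005, the predicted mitochondrial read fraction is Ep/(1 − p + Ep), or about 24%. Actual reads may fall short, so she should check with shallow sequencing first.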